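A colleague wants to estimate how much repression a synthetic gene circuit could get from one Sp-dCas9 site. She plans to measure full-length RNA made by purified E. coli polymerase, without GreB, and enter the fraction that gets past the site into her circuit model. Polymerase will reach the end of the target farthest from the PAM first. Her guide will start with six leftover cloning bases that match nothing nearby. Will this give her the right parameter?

Most people would accept the leftover bases because the targeting sequence is intact. That risks underestimating the available repression. At the one target where this is established, six unpaired 5′ bases increase PAM-distal read-through while leaving PAM-proximal blocking intact. She should delete them. For tighter repression, she can extend the clean guide's 5′ end with the reverse complement of its first six or seven bases, which probably bridges the DNA bubble and takes read-through at that target from roughly 40% to 10%. She should then measure her final guide at her own site and model that value.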